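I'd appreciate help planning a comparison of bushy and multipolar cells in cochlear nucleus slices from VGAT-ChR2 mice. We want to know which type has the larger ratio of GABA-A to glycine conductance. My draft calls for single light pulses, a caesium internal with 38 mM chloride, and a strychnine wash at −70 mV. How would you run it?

I would measure reversals before committing to −70 mV. With this internal, GABA-A responses can reverse 10–15 mV negative to glycine responses and up to around 30 mV negative to predicted ECl. Bushy cell reversals sit nearer the prediction, so driving force alone could create an apparent difference between your cell types.

Labs don't all get the same result, so try about five cells of each type, plus time-matched controls without blockers.

Include 3 mM QX-314 and test −107 to +13 mV in random 10 mV steps, with four repeats and 10 seconds between flashes. Do it again under 2 µM strychnine, then check that 10 µM gabazine eliminates what remains. Plot the strychnine-resistant and subtracted currents against corrected voltage.

Clearly matching zero crossings justify one holding potential far from them. If they separate beyond drift and error, +42 mV gives a rough ratio. For your comparison, although its superiority hasn't been demonstrated here, I would then use the ratio of slopes at −60 mV from each cell.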